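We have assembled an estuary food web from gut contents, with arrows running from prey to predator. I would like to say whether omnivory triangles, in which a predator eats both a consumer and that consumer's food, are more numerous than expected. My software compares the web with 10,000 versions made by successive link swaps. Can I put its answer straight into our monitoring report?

A single printout could overstate your certainty, or even give the wrong direction. Successively swapped webs resemble one another, so significance can change enormously between runs. Use at least four seeds and compare the resulting histograms, means, spreads and verdicts. If they clash, swap more before and between samples, and leave the question open if they still clash. Also check whether the software tests triangle numbers or their share of connected three-species groups. Swapping changes the total of those groups, so these tests can contradict each other. Your question calls for numbers.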